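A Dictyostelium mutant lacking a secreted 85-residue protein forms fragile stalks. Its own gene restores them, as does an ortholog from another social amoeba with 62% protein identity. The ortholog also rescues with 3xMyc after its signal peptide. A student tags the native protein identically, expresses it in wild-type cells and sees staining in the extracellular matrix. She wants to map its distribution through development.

**1. Has she shown that her fusion works?**

No. The same tag can spare one ortholog and completely inactivate another, and inactive protein can still reach the matrix.

**2. What should precede the mapping?**

She should measure mutant rescue against wild type, mutant and untagged complement, testing a shorter tag and another position in parallel.

**3. What if none rescues?**

She should map the working tagged ortholog, labeled as a surrogate, and check its location against blots of untagged native protein in fractions, with compartment and lysis controls.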